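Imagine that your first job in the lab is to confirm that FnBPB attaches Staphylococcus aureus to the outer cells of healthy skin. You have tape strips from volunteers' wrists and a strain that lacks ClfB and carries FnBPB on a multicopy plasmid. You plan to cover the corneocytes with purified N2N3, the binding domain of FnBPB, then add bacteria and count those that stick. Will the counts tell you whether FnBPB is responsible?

Look at where your blocker comes from. It is a piece of the very adhesin you are testing. That is the customary choice, but with this kind of strain on healthy corneocytes, 6 µM FnBPB N2N3 gives no detectable drop in adherence, and the bacteria are reported to clump. A partial block could be going unseen. FnBPB really does mediate this attachment, so your experiment could talk you out of a correct idea.

What works is borrowing a domain from another adhesin. ClfB binds loricrin, a corneocyte protein that FnBPB also binds, and its N2N3 domain does lower adherence, probably by occupying sites that FnBPB needs.

So cut each volunteer's strip into quarters. Leave one untreated and give the second ClfB N2N3. Give the third ClfA N2N3, your nonbinding control, which does not block here. The fourth can have FnBPB N2N3 if you still want to try it. For each protein, apply 100 µL at 6 µM for 40 minutes at room temperature. Wash with 1 mL of PBS and dry for five minutes. Now add 100 µL of exponential-phase bacteria, at OD600 1.0 in PBS, and incubate for an hour at 37 °C. On another strip from the same person, run an adhesin-negative strain to see the background.

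Rinse off loose bacteria and have someone code the samples before you count. Write down both totals and clumping, and compare every treatment with that person's untreated quarter.

Why does your strain matter? If it made ClfB, a drop might only mean that you had blocked ClfB, so you want that and other redundant adhesins absent. And because ClfB has several ligands, a drop will not single out loricrin.

For your confirmation, then, set aside a failed FnBPB block as inconclusive. Build the case on adherence above the adhesin-negative background that falls with ClfB N2N3 and holds steady with ClfA N2N3.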